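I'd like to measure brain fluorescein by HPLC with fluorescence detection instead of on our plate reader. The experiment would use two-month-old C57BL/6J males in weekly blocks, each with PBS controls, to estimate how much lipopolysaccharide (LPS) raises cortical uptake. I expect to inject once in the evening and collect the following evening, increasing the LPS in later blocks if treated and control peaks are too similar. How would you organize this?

Make the first block a comparison of schedules, then hold the dose fixed. Whichever detector you use, these mice may leak too little after one 3 mg/kg injection and die after 5 mg/kg. They do leak after 2 mg/kg on back-to-back evenings, and mortality appears low. That result isn't uniform across labs, which is why you should try it in yours.

Under approved humane endpoints, assign a few mice to 4 mg/kg once and a few to 2 mg/kg twice, with corresponding PBS groups. Make all injections intraperitoneal, one hour after dark begins. Twenty-four hours after the last, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Allow 45 minutes before anesthesia, serum sampling and perfusion. Convert peak areas to amounts using standards, then divide the amount per gram of cortex by the amount per microliter of serum.

Failure of both schedules calls for checking lighting, LPS potency and the assay first. Survivable leak well above controls after one injection means you can keep it. If only two injections deliver that, run every remaining block that way.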